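In resting-state fMRI networks built with graphical lasso, a sparse estimate of partial correlation, adding the global signal as an extra series leaves the correlations between head motion and global graph metrics unchanged. Regressing it out before fitting weakens them. With graphical lasso alone, these correlations are prominent at about 5–25% density (the share of possible edges kept). They are weak in denser graphs, though not removed as fully as by regression. This holds in at least one setting: young adults, 90 regions, and data already corrected with 24 motion terms.

It is tempting to assume that partial correlation makes global signal regression unnecessary, especially once that signal is a node. Relying on this leaves sparse graphs tied to motion, so a difference in how much two groups move could pass for a difference in network organization.

The reason regression helps is unproven. It may remove a brain-wide artifact that graphical lasso leaves in, or it may erase real neural differences between people who move more and less. Less dependence on motion therefore does not guarantee a more accurate network. In full-correlation graphs, regression shifts the hubs above about 6% density, and it reportedly can distort group differences.

For sparse graphs, regress the global signal out of every regional series before fitting, and skip the extra node. Either the region mean or the voxel mean works, and the voxel mean works before or after temporal filtering. A workable recipe for the rest is to regress out linear and quadratic drift, white matter and cerebrospinal fluid signals, and the Friston 24 motion terms, and filter to 0.01–0.1 Hz. Then tune each person's penalty to matched densities of 2–50% in 2% steps.

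In full-correlation graphs, including mean framewise displacement and mean brain-wide connectivity as group-level covariates reduces motion-related differences in graph metrics more than adjusting edges does. Its benefit for graphical lasso, and whether it preserves real effects, are unproven.

The benefit of global signal regression extends across atlases, datasets and weighted edges in full-correlation graphs. For graphical lasso with other atlases, scrubbed data or high-motion populations, it is unproven, so check your own data.

Fit graphical lasso at your working density with and without prior regression, and correlate each metric with mean framewise displacement across people. If the plain fit's correlations are near zero with narrow confidence intervals, you do not need regression for this purpose. Otherwise, use regression where it weakens them, and try group-level motion covariates for whatever remains. Report both versions, stating any remaining motion dependence and whether your hubs or main effect change.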